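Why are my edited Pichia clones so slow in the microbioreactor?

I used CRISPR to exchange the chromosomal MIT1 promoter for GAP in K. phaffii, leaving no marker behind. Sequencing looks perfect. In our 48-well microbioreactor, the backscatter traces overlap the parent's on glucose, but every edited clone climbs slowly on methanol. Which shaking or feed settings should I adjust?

Best answer: Vary MIT1 copy number before touching the settings. The parent boosts Mit1 on methanol, whereas GAP output can drop, so your lone copy probably underinduces AOX1 and DAS in any vessel.

Run verified one-, two- and perhaps three-copy strains beside the parent. Compare MIT1 and target transcripts hourly through four hours of induction, then follow biomass and supernatant formaldehyde for several days. Take the fewest copies that match parental growth and formaldehyde clearance. Two may fix growth, but if you need the normal response to methanol concentration, restore the original promoter.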